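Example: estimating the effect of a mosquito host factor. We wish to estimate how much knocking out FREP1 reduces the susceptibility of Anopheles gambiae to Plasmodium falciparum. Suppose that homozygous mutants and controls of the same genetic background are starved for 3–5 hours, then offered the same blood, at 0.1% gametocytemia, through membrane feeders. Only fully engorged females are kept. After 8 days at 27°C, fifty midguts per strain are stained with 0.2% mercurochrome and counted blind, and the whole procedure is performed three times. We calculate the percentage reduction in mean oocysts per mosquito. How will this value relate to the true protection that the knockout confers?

Cultured gametocytes can give heavier infections than mosquitoes usually acquire in nature, so it is fair to ask whether the dose could create the apparent resistance. That would require FREP1 to matter only when parasites are abundant. Its proposed role is to help individual ookinetes invade the midgut, which should apply at low doses too. If heavy infection saturated the controls, it would tend to shrink the measured difference.

The mutants might also feed less readily and so ingest fewer parasites. Keeping only fully engorged females removes most of that effect. Residual differences in meal volume could shift the estimate modestly, but explaining a halving of oocysts would take roughly a halving of the meal, which is unlikely among visibly replete females of the same background.

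Your percentage should therefore be a fair estimate of how much the knockout reduces oocyst burden for this parasite line and exposure, with no reason to expect substantial inflation. Calculate it within each feed, including midguts with zero oocysts. Report prevalence alongside it, because a large fall in mean burden can leave most heavily exposed mosquitoes infected, and so does not imply an equal fall in transmission.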